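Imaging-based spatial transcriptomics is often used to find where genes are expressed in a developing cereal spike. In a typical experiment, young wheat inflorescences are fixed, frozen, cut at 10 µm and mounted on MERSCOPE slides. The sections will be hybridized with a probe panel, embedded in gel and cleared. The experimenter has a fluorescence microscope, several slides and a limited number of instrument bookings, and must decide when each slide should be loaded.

Clear for a set time, and judge readiness by fluorescence even if the tissue remains visible. Waiting for transparency, as animal protocols advise, can reject every usable slide, probably because protease and detergent leave cell walls intact. What competes with transcript signal is fluorescent background.

Before hybridization, photograph autofluorescence at 10× in the DAPI channel and record the settings. Photobleach in 70% ethanol for 3–8 hours and compare at matched settings, using longer times for bright sections. After hybridization and embedding, digest in clearing buffer with proteinase K for one day at 47 °C. Hold in enzyme-free clearing buffer at 37 °C for one to four days.

On the run day, inspect before staining and bleach another 3 hours if background remains high. Stain with DAPI and PolyT, and confirm both worked. Load when background has fallen and nuclei stand out.

These timings have not been optimized, and no numerical cutoff exists, so calibrate saved images against your first decoded runs. Thicker, lignified or heavily pigmented tissues need a pilot.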